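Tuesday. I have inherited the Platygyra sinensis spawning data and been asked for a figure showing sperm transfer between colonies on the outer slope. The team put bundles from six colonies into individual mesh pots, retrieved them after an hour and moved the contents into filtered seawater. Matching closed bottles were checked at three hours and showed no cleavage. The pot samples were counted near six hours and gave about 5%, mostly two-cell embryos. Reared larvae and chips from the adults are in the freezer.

Two cells at six hours is late. Platygyra first cleaves one to two hours after fertilisation, so these eggs were fertilised at four to five hours, long after leaving the reef. They would still have had sperm from their own bundles with them. That makes selfing my leading explanation.

Do the bottles rule it out? No, they were read before these embryos existed. The barrier to selfing seems to weaken as gametes age, although the evidence is thin. Next time I'll read everything at both three and six hours to check.

Even matched counts wouldn't identify a father, so I need the freezer samples. I'll genotype larvae and adults at several hundred SNPs and run paternity with each mother allowed to sire her own offspring. Purely maternal alleles, with about half her heterozygous loci retained, will point to selfing. Reliable non-maternal alleles will mean outcrossing.

My figure will show each pot's fertilisation multiplied by its outcrossed fraction. Meanwhile, I'll tell the team that fertilisation between colonies could be anywhere from zero to 5%.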